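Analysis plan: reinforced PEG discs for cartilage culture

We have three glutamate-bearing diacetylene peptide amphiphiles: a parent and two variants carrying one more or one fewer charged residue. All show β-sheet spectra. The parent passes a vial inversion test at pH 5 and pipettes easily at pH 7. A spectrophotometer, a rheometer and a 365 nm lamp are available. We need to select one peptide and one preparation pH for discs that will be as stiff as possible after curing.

Selection criterion. Candidates will advance on measured polymer signal. Vial inversion, β-sheet intensity and uncured modulus will not enter the ranking. Removing charge can strengthen assembly while lowering reactivity, probably because the monomers settle into a geometry unsuited to linking. Our reference condition will therefore be the liquid parent at pH 7.

Primary analysis. Each peptide will be dissolved at 5 mM in water without added salt and adjusted to pH 5, 7 or 9. We will take spectra before exposure and at intervals from 30 seconds to 60 minutes. The score will be the area under the absorbance curve between 400 and 700 nm, compared at matched times. Absorbance at 640 nm divided by that at 530 nm will describe order, with high values indicating blue polymer. Neither will be reported as percent conversion. We will then test finer pH steps around the leader, even if it remains liquid throughout.

Disc preparation. All stocks will be adjusted separately to the winning pH, then combined to give 50 mM amphiphile in 10% multiarm PEG. The cross-linker will go in last. We will try a cationic one, because a charge opposite to that of the fibers can give much stiffer gels. Once set, discs will be irradiated under mineral oil. All will receive the exposure needed for the slowest formulation's modulus to level off, provisionally 45 minutes.

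Confirmation. We will report storage modulus at 0.1% strain and 1 Hz before and after curing, together with the ratio, for each candidate and a nonpolymerizing control. We will remeasure after a day in culture medium, allowing for a severalfold loss.

Limits. The neutral starting point has little support across sequences, and these measurements cannot establish the packing mechanism. Any change of peptide, salts or light source will trigger a new screen.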